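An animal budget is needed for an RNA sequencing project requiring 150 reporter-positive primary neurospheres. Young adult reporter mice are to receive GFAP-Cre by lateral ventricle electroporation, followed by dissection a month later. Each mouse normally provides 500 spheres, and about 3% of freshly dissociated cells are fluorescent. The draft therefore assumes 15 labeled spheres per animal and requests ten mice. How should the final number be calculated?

Start with the cells that found spheres. Suppose a preparation contains C cells, of which a fraction f is labeled. Let a and b be the probabilities that labeled and unlabeled cells form full-sized spheres. Their expected yields are Cfa and C(1 − f)b, so the labeled sphere fraction is

p = fa/[fa + (1 − f)b].

The draft sets p = f, which requires a = b. However, adult ventricular electroporation predominantly labels the ependymal layer, and the labeled cells yield only transient 5-10-cell clusters. Thus a is approximately zero, while unlabeled founders keep total yield normal. The required number of mice, 150/(500p), grows without limit as p approaches zero.

The remedy is to label the founders, using tamoxifen in GFAP-CreERT2 reporter mice. Measure p in about three animals, applying a preset size threshold and confirming renewal by passage. Insert that value into the formula.

Evidence for a being near zero is modest, so pilot electroporation alongside, verifying delivery in parallel brains. Zero positives among N spheres gives an approximate 95% ceiling of 3/N, neglecting animal variation. Treat that outcome as grounds to switch methods, and never budget from the ceiling.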